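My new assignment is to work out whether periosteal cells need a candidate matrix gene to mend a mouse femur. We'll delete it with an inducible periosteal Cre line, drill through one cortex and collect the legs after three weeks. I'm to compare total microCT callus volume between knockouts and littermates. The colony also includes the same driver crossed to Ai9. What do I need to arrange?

Bone can form on the periosteal surface, in the gap and inside the marrow cavity, and my driver may miss some of it. In skull defects, pooled microCT can overlook a knockout effect confined to certain sites, so the femur deserves a check.

I'll compare labeling in injured Ai9 mice, on our tamoxifen schedule, with where controls make bone. If much of it forms in poorly labeled regions, or I can't tell, I'll trace each region separately on sections and compare genotypes where Cre is active before calling the gene dispensable.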